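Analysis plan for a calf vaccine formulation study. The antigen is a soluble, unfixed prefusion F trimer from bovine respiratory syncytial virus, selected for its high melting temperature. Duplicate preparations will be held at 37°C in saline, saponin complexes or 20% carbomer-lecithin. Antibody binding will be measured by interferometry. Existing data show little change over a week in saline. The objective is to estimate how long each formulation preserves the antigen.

Sampling will allow for complete early loss. Thermostable, unfixed HIV Env trimers can lose all detectable binding within three days in carbomer-lecithin, while keeping about half for a week in saponin. Whether F behaves similarly is uncertain, so neither saline data nor melting temperature will substitute for measurement.

All arms will be sampled at 0, 2, 6, 12, 24, 48 and 72 hours and on day seven. Late samples will be read at the lowest practical dilution with matched blanks.

Retention will equal 100 × response at time t / untreated starting response, within the linear range. It will be calculated separately for a trimer-specific antibody and one recognizing both monomer and trimer. Neither will be normalized to the other, because that conceals shared loss. Background readings will be reported as undetectable.

Open-form responses will be reported directly. Their absence will not establish integrity, which will be checked on native gels.

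Rapid loss will prompt a repeat comparing cross-linked and unfixed antigen. It will not be taken as proof of vaccine failure in calves.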